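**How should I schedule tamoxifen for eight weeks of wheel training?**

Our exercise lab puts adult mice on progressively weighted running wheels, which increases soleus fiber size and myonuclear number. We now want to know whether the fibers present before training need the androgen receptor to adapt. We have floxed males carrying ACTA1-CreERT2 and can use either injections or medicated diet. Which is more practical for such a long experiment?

**Best answer:** The natural first choice is medicated diet throughout, so that newly added nuclei lose the receptor too. But those nuclei come from activated satellite cells, which start expressing ACTA1 during differentiation. They appear to be open to deletion then, probably while still unfused. Smaller fibers could therefore mean that you impaired the progenitors.

Inject on five consecutive days while the mice are sedentary. Wait about two weeks before introducing wheels, longer if the protein persists, and keep training entirely free of tamoxifen. Verify the knockout in untrained animals.

At harvest, measure fiber cross-sectional area and quantify receptor transcript inside fibers by in situ hybridization. Eight weeks of fusion could restore a good deal, in which case normal adaptation would settle nothing. You can address that with a separate group kept on the diet, provided you report it as deletion in fibers plus differentiating progenitors.

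Labs have had mixed results on this, and the evidence is indirect. Check your own runners by sorting myogenic cells, including differentiating cells, 3–7 days into training and testing for the excised allele.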